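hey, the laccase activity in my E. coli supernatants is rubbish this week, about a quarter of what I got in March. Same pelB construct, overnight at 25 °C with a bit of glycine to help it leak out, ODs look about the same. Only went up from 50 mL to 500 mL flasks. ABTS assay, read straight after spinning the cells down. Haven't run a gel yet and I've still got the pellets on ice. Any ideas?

My best bet is poorer aeration in the bigger flasks. Bacterial laccases such as CotA and CueO need copper loading, and if you already supplement, the changed oxygen supply can alter loading, expression and leakage despite similar ODs.

Lyse a little pellet today, assay it beside the supernatant, and run both on a gel with the insoluble fraction. Also incubate aliquots with 0.5 mM CuSO4 for an hour before assaying, with a copper-only blank.

- If copper restores activity, you have unloaded enzyme. Add 0.25 mM CuSO4 at induction. For CotA, shaking for four hours and then leaving it static overnight improves loading, so more air isn't always better.
- If the activity is in the cells, leakage has dropped. Recover this batch by osmotic shock, avoiding EDTA or adding copper back, then retest glycine at 0.5 to 1%.
- If there's little protein anywhere, use baffled flasks filled to 10 to 20%, and a fresh transformant.
- If it's mostly insoluble, use less inducer and cool to 25 °C before inducing, since larger volumes cool slowly.

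Use fresh ABTS and check the buffer pH, with a known active sample if you have one. Next time, run a March-style 50 mL flask alongside from the same starter. If only that one works, pool several small flasks while you sort out the scale-up.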